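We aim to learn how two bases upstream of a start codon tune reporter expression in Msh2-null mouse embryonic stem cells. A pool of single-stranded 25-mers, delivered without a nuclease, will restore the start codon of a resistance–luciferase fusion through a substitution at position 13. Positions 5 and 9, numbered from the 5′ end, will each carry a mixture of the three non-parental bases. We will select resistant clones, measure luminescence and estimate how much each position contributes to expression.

The analysis first requires that both positions actually vary among the clones. In these cells, a change at position 9 is reliably retained, but one at position 5 usually disappears even when the selected edit is installed. An unprotected library could therefore make position 5 look unimportant simply by leaving it parental.

1. **Prepare two pools.** Both will have a locked nucleic acid (LNA) at position 13. One will also have phosphorothioates at linkages 5–6, 6–7 and 7–8. This placement is the main design choice. It can raise retention at position 5 from around 10% to around 90%, whereas a block spanning positions 8 to 11 reaches only about half. Position 9 needs no protection of its own.

2. **Omit end caps.** Terminal phosphorothioates do not improve retention. A terminal LNA or acridine adds colonies while leaving the proportion with the outer change nearly the same.

3. **Pilot both pools.** The size of the benefit may depend on the locus, so we will transfect them in parallel and record resistant colonies per cell plated.

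4. **Score retention.** We will sequence about 20 colonies from each pool across all three positions. A restored start codon with the parental base at position 5 will count as a loss.

5. **Calculate usable yield.** We will multiply colonies per cell plated by the fraction carrying all intended changes. Protection can improve that fraction without increasing the number of useful clones.

6. **Relate expression to genotype.** Every assayed clone will be sequenced, and luminescence will be grouped by the bases actually present. Combinations that we fail to recover will be reported as missing.

We will scale up the unprotected pool if it already retains position 5. Otherwise, we will build the library with the protected pool, provided it clearly improves retention and supplies enough clones to cover all nine combinations.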